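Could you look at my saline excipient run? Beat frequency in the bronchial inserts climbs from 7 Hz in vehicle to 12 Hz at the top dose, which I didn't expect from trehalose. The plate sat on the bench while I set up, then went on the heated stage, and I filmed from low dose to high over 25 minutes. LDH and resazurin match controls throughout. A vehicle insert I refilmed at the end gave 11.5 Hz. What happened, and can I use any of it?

The plate was almost certainly warming up as you filmed. Cilia beat faster when warm, so filming in dose order made temperature look like a dose response. Your refilmed vehicle accounts for 4.5 Hz of the 5 Hz rise.

The LDH and resazurin results still support no overt toxicity. The frequencies can't give you a curve, although the late vehicle and top dose suggest little trehalose effect.

For the repeat:

- Equilibrate on a humidified 37°C stage until vehicle readings plateau, usually 20 to 30 minutes, and check a spare well with a probe.
- Record each insert's baseline, then stagger dosing with equal, prewarmed volumes to match exposure times.
- Randomise filming order and refilm vehicle every five minutes.

If an effect remains, test osmolality-matched mannitol to see whether it's simply osmotic.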